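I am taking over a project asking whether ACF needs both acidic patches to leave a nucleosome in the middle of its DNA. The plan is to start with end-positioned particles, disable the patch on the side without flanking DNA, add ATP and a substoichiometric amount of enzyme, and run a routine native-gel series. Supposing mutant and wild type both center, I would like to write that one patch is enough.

The detail that matters is that the surviving patch is on the flanking-DNA side while ACF is scarce. In that arrangement, centering can be a passing stage, with movement toward an end taking overnight or days to become visible. My mutant could match wild type all afternoon and still finish somewhere else.

So I want two additions before writing anything. One is a time course with enzyme in excess, using 100 nM ACF, 40 nM nucleosomes and 2 mM ATP. The other is a next-morning sample at my normal enzyme level. I can't borrow an exact schedule, because the delay has only been described qualitatively for one Drosophila preparation on a 601 substrate. I'll commit to several days only if the results conflict, the pattern keeps evolving or excess ACF is out of reach.

Late lanes count only if an equally old no-ATP sample hasn't drifted and wild type remains intact and centered. Otherwise, reaction stability is my first job.

If both additions leave the mutant centered, I'll keep the routine assay. If it alone shows ATP-dependent onward movement, I'll write that one patch lets it reach the center but does not keep it there.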